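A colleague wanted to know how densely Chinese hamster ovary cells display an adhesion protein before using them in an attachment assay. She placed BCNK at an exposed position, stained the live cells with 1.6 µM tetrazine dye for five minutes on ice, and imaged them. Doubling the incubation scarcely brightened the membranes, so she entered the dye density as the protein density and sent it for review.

**Review:** That plateau does not establish completion. Unlike the solution reaction, cell-surface labeling nearly stalls after a 1-2 minute burst, plausibly around one-fifth labeled. Further time, heat or dye yields progressively less, and dye can become harmful.

She should attach cytoplasmic eGFP and calibrate its brightness and that of BCNK-reacted dye by fluorescence correlation spectroscopy. Dividing each membrane count rate by its brightness gives molecule numbers. The dye number over (eGFP number / 0.8) is the fraction by which to divide her density. Laboratories disagree on yields, so her hamster cells need this check.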